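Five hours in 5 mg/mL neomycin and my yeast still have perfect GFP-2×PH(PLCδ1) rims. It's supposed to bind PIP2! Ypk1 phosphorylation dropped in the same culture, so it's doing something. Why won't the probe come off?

Most likely, your probe outcompetes neomycin at normal PIP2 levels, because one PH domain holds on while the other rebinds. That mechanism isn't proven in yeast, and poor uptake or adjusted PIP2 synthesis could contribute.

Lower PIP2 partway and retest. Grow cells carrying galactose-inducible, myristoylated PI3K p110α in raffinose, then add 2% galactose for five hours, with and without neomycin. The enzyme alone should give intermediate labeling (p110α-CAAX depletes too much). Score rims in over 100 cells per group in three experiments. A larger drop than with kinase-dead p110α supports reduced PIP2 availability. Neomycin should also inhibit growth more with soluble p110α than with kinase-dead, both on galactose. Avoid kanMX strains, which resist neomycin.

The Ypk1 drop fits PIP2 masking, but membrane or translation stress could also cause it. Check that phosphorylation fell relative to total Ypk1.

Alternatively, try a weakly expressed single PH domain, provided it gives a measurable rim. Image at 0, 5, 15, 60 and 300 minutes with neomycin in the mounting medium, and quantify rim over cytosol. Include temperature-sensitive mss4 cells at 37 °C for 30 to 60 minutes as a positive control. If only the single domain moves with neomycin, avidity was the problem.

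If nothing moves, compare 0, 0.1, 1 and 10 mM neomycin on gently permeabilized spheroplasts, imaging promptly. Faster release than in buffer alone points to poor entry in intact cells. As a fallback, test whether MSS4 overexpression rescues Ypk1 phosphorylation, which would link the effect to PIP2 without needing displacement.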